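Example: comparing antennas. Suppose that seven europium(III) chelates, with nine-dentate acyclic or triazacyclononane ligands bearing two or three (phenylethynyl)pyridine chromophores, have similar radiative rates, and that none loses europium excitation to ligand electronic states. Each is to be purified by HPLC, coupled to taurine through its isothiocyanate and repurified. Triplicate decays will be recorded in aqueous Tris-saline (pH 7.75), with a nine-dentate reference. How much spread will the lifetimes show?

Each lifetime is the reciprocal of the summed radiative and nonradiative rates. You have fixed the radiative rates as similar, perhaps roughly 0.5 to 0.7 per millisecond, and excluded loss to ligand states, so vibrational quenching is the main remaining source of spread.

Water is the obvious candidate. One directly bound molecule adds roughly 1 per millisecond, enough to halve a typical lifetime. However, nine donors essentially fill europium's coordination sphere in both ligand families. A 20% shortening would require a water molecule to be bound about a quarter of the time, which is unlikely with these ligands at pH 7.75. Outer-sphere water contributes roughly 0.25 per millisecond to all of them. Differences in shielding and nearby C–H vibrations might shift the total by about 0.1 per millisecond, or around 10%.

Handling could also change the emitting species, for instance if acidic HPLC removed some europium. But free ligand gives no millisecond emission and free europium is barely excited, so this would mainly cost intensity. Taurine is attached at the periphery, repurification removes side products, and neither Tris nor chloride competes effectively with a nine-dentate ligand. Antenna transfer takes microseconds or less, so having two or three chromophores changes brightness with little effect on the decay.

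You should see essentially single-exponential lifetimes clustered around 1 ms and close to the reference, with a rough spread of 10 to 20% either side. Differences of twofold or more are not expected under your assumptions.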